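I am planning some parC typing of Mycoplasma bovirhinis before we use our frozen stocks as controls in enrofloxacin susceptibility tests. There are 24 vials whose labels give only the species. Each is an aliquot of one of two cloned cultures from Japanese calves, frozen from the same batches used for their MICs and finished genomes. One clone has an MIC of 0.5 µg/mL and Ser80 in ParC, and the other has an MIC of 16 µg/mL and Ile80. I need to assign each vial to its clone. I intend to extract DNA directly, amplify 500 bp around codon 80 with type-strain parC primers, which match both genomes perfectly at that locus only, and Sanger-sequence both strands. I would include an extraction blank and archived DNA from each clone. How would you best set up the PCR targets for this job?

Each vial has only two possible identities, and the finished genomes already tell you that they differ at ParC codon 80. That makes this a much narrower job than predicting resistance in an unknown isolate. Changes in gyrA or elsewhere may well contribute to the MIC of 16 µg/mL, but Ile80 need not explain that MIC to identify the clone on which it was measured.

Could the marker have become separated from the phenotype? That would be a concern if the stocks had been passaged since characterization, especially with a fluoroquinolone present. Yours are cloned cultures frozen from the very batches used for the MICs and genomes, and direct extraction adds no growth during which a variant could take over. Freezing may kill some cells, but it will not change which allele their DNA carries.

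Type-strain primers can miss a field isolate or amplify the related gyrA sequence, but yours match both genomes perfectly and only at the intended locus. Residual medium might inhibit the PCR, although that would give you a failed reaction to repeat, with no false assignment. Stray DNA or amplicon could mislead you, which is what your extraction blank checks, and the archived DNAs will show that both alleles are read correctly. With codon 80 well inside a 500 bp product, both strands should cover it cleanly. Sanger sequencing could miss a small minority population, but nothing in the history of these aliquots suggests mixing.

A second locus or a species PCR would therefore add work across 24 vials without changing any assignment. The practical weak point is that the vials look identical, so give each a unique number before opening it and carry that number through to its traces.

Use the single parC target with the controls you have planned. Assign Ser80 vials to the 0.5 µg/mL clone and Ile80 vials to the 16 µg/mL clone, repeating any with mixed or discordant reads. I would be very confident in every call on which both strands agree.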